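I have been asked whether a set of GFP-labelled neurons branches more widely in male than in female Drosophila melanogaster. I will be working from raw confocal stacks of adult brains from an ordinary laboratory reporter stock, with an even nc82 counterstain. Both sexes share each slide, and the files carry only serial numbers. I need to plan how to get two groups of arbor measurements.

These images record neuropil as well as GFP, and males have visibly more of it in four protocerebral regions. That gives me my groups independently of the arbors. DA1 is tempting, but the statistical signal is stronger in the ring around the mushroom body peduncle, the arch above the central complex and their lateral junction. I'll inspect those first, then the pars intercerebralis. Informed observers get essentially every such brain right. After practising on known-sex stacks at matching depths, I'll assign sex with GFP hidden and then start tracing.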